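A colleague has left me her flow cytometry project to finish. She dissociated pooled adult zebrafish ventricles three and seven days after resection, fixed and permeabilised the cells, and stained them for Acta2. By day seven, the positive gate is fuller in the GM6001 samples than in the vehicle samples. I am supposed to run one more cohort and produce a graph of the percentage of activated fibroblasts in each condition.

Her gate cannot give me that percentage, even renamed "myofibroblast-like". Resection activates fibroblasts without noticeably raising acta2, and the inhibitor's surplus Acta2+ cells lack col1a2 reporter signal.

My cohort needs that reporter, plus fli1a to separate endocardium. I'll divide reporter/Acta2 double-positive events by all Acta2+ events, expecting nearly zero. Dissociation mixes in vascular smooth muscle, and one reporter is thin evidence, so I'll check sections with another fibroblast marker, excluding vessels. My graph will show fibroblast frequency alongside postnb and fn1a/b expression in fibroblasts sorted from an unfixed aliquot.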